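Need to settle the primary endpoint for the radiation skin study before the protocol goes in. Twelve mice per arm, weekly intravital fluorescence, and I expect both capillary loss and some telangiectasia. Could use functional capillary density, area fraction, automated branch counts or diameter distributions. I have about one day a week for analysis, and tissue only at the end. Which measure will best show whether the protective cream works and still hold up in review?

I'd use functional capillary density, the length of perfused capillaries per unit area. It directly measures the loss you want to prevent and is well established in intravital work. Area fraction can stay flat as dilated vessels offset lost capillaries, automated branch counts are sensitive to image quality, and diameters describe only the surviving vessels. Software trained on other image types can also trace one wide vessel as a mesh, so telangiectasia could pass for extra branching even when total length looks right. This may not affect every tool, so before reporting branch counts, check them by hand along the widest vessels in both arms.

I'd write the protocol this way:

1. Define the endpoint as density at one prespecified week, adjusted for the pre-irradiation baseline. Choose the week of clearest loss from pilot or published data for your dose and strain, after acute swelling has settled. If timing is uncertain, prespecify the mean over a late window.
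2. Record five fields per mouse for 20 to 30 seconds each after intravenous fluorescent dextran, relocating them by landmarks. Keep anaesthesia and skin temperature constant, and image before applying cream, which may fluoresce.
3. Count only vessels with moving red cells, since dye filling alone doesn't prove flow. Fix a diameter cutoff, typically 10 microns, to exclude telangiectasia.
4. Randomise against vehicle cream and score coded videos, with a second observer repeating 10 to 20%. Keep the skin free of cream during irradiation to avoid a bolus effect.
5. Treat the mouse as the unit, using baseline-adjusted analysis of covariance for the primary comparison and a mixed model for the time course. Twelve per arm gives 80% power for a difference of about 1.2 standard deviations, so check that this is plausible.

Make the proportion of dilated vessels your main secondary endpoint, supported by skin scores and terminal CD31 staining with a perfused lectin.

With two arms you'll have 120 clips a week, or ten hours at five minutes each. Use grid intersection counting for speed, and score baseline and the primary week first. Try a few mice before submitting, and if you can't resolve flow, use dextran-filled capillary length density and name it as such.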